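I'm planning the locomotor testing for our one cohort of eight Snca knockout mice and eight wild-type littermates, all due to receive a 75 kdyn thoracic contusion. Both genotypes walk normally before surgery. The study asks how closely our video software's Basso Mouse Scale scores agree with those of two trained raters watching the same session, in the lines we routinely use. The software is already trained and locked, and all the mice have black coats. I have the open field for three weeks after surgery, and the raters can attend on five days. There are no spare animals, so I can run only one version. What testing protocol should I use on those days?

Your question is whether software and people give the same score to the same performance. For that, you need sessions in which the raters can use the scale properly, and animals that cover a useful range of scores.

The Basso Mouse Scale was built for mice recovering from thoracic contusion, watched by two raters for four minutes in an open field. It assumes that the animals walked normally beforehand and will move enough to be judged. Your injury fits, and so does your baseline.

Could the knockout upset this? Losing alpha-synuclein might alter activity or recovery, but both genotypes walk normally, and a different recovery rate would be visible to software and raters alike. That gives no reason to modify the test. Black coats could challenge tracking on a dark floor, but they are uniform across the cohort and routine for your laboratory, so your usual recording arrangement is the one to evaluate.

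Three weeks is shorter than many recovery experiments, which would matter if you needed the final plateau. Here, I would expect near paralysis initially, followed by ankle movement and then some stepping, with much of that change occurring in the first fortnight. Closely spaced early sessions and weekly later ones should capture it. The highest scores may be scarce, which limits the range your conclusion covers, but spending one of five rater days on uninjured mice would mostly buy easy agreement at the ceiling.

I would therefore use the standard protocol on days 1, 3, 7, 14 and 21 after injury. Acclimatise the mice to the field before surgery, then test each alone for four minutes at a consistent time of day, after bladder expression, with the camera recording exactly the period the raters watch. Take two precautions: have each rater record both hindlimb scores before conferring, blind to genotype and software output, and analyse the score differences as repeated observations from sixteen mice, since the eighty sessions are not independent. I am confident that this protocol suits your question, though less sure how far up the scale these animals will recover.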